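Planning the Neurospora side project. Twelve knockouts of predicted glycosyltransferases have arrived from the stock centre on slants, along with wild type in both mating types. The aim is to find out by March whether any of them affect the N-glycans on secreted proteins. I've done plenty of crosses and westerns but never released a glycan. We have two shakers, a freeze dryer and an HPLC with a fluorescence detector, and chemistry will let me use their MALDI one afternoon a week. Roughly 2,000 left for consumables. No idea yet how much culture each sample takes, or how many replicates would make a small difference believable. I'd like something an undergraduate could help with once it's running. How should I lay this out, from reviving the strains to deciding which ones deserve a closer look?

I'd screen 2-AB labelled N-glycans by HILIC HPLC, saving the MALDI afternoons for identifying peaks. Get wild type working first.

1. Spend two weeks reviving strains on Vogel's slants, freezing conidial stocks and confirming deletions by PCR. Check for heterokaryons, whose wild-type nuclei can mask a phenotype, and start any necessary crosses now.
2. Allow a month for the pilot. Try 50 mL Vogel's with 2% glucose in 250 mL flasks, at a million conidia per mL, 25 °C and 200 rpm for 48 hours. Aim for 50 to 100 µg of secreted protein and scale the volume accordingly. If yields are poor, transfer mycelium to cellulose, which boosts secretion. Pilot Sabouraud broth too, since a knockout can only lose glycans that wild type makes in your medium. Aspergillus fumigatus makes detectable Och1-dependent N-glycans in Sabouraud but not minimal medium, though Neurospora may differ.
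3. Filter, dialyse, freeze-dry and precipitate the protein with TCA to reduce medium sugars. Denature, digest overnight with PNGase F and clean up on graphitised carbon. Label with 0.35 M 2-AB and 1 M picoline borane in 30% acetic acid in DMSO for two hours at 65 °C, then remove excess dye by HILIC extraction.
4. Separate on an amide column, from about 75 to 50% acetonitrile against 50 mM ammonium formate, pH 4.4, with excitation at 330 nm and emission at 420 nm. Include RNase B and a blank of each medium. Run three cultures of each wild type per medium to measure your noise, and look well beyond Man9. Screen in Sabouraud if it adds reproducible peaks absent from its blank, and otherwise keep Vogel's.
5. Over six to eight weeks, screen three independent cultures per knockout in randomised batches, each with wild type. That's about 70 samples including the pilot. With 10% variation, triplicates can flag changes of around 30 to 40%, while 20% needs about six. The undergraduate can take over cultures and cleanup here.
6. Shortlist strains whose relative peak areas shift consistently by more than three wild-type standard deviations. Record biomass, since slow growth can shift profiles too. Confirm with six fresh cultures, then test cosegregation with hygromycin resistance.

Budget roughly 800 for the column, 500 for enzyme and 500 for labelling and cleanup, keeping 200 spare. Expect several negatives, as many of these enzymes may act on O-glycans or wall polymers. If a strong candidate is negative, constitutive expression is a useful later test, as new peaks would suggest a working enzyme that your conditions don't induce.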